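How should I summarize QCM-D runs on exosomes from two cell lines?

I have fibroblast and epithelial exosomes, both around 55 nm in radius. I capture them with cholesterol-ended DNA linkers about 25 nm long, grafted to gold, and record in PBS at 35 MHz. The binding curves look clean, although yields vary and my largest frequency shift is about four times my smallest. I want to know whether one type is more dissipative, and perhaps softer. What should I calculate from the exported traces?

When particles are tethered above a sensor, |Δf| is proportional to coverage, but ΔD increases approximately as coverage^0.85. The particles feel one another's flow fields even when far apart.

As a result, the usual acoustic ratio, ΔD/|Δf|, goes as |Δf|^−0.15. Your fourfold spread in binding could shift it by around 20% on its own. People often extrapolate the ratio linearly to zero, but here it has no experimentally accessible limit. The intercept depends on the points chosen and does not represent a lone exosome.

Calculate the prefactor of the power law instead:

1. Use one overtone and frequency normalization throughout, and keep your buffer and linker unchanged.
2. Set Δf and ΔD to zero right before the exosomes begin binding. Any leftover linker signal will distort the fit.
3. Select the stretch from where both signals comfortably exceed noise and drift to the plateau. Bin it so that the many plateau readings do not outweigh the rise.
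4. Plot log ΔD against log |Δf| and fit each run's slope, β. Look for straight lines with β around 0.85.
5. Refit every run to ΔD = a|Δf|^β with the same exponent, choosing 0.85 unless your data favor another shared value. The average of ln ΔD − β ln |Δf| gives ln a.
6. Confirm that ΔD/|Δf|^β is horizontal against |Δf|, and that restricting all runs to a common window leaves a unchanged. If exponents differ, the prefactors cannot be compared, so use ΔD at an identical |Δf|.
7. State a together with β, the units and the fitted range. Tethered vesicles tend to give 0.1–0.3 with ΔD in units of 10⁻⁶ and Δf in Hz.

Higher a means greater dissipation for a given frequency shift. Be cautious about calling that softness, because larger particles and longer tethers also raise it, and it is not a material constant. Your size, gap and frequency fall within the best-supported conditions, which cover area fractions of about 0.03–0.5. Outside those conditions, let step 4 tell you whether the exponent holds.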